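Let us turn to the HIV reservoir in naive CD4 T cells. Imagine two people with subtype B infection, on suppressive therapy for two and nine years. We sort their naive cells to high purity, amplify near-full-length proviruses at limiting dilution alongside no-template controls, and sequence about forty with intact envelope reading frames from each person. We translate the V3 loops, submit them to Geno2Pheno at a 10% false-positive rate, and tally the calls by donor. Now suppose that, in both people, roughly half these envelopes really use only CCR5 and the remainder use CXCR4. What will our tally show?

My first thought is that the cutoff could pass CXCR4 users off as CCR5 users. The 10% setting means that about one true CCR5-only envelope in ten is called CXCR4-using, while sensitivity for CXCR4 use in subtype B is roughly 70 to 85%. Among twenty of each, I'd expect about two errors towards CXCR4 and three to six towards CCR5. These partly cancel, and about eighteen of the CCR5 calls would be real, so the cutoff cannot be creating that group.

Could the material or its handling change the V3 sequences? APOBEC hypermutation can introduce lysines that favour CXCR4 calls, but it usually creates stop codons too, so requiring intact reading frames removes most of it. Limiting dilution largely prevents PCR recombination, and polymerase errors rarely reach the consensus of a 105-base loop. Expanded clones could repeat one wrong call, so I'd also tally unique sequences.

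I expect a clear mixture in both donors, close to half and half with perhaps a slight CCR5 excess: roughly 21 to 24 CCR5 calls and 16 to 19 CXCR4 calls out of forty, give or take about six from sampling. Nothing here predicts a difference between two and nine years of therapy.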